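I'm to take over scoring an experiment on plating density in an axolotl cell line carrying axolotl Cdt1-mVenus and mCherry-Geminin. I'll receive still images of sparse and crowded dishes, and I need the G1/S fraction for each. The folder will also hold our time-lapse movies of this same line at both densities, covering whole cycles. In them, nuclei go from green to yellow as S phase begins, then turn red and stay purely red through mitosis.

I'll count the yellow nuclei as G1/S and divide by all scored nuclei in each dish. That is the conventional reading, and it is the right one for these cells.

It would go wrong if the reporter had a second double-positive window. That happens with this probe pair in some cultured axolotl cells, where both colors return from G2/M through mitosis and a still image can't tell the two yellow groups apart by color. Results aren't the same in every lab, so what counts is how the reporter behaves in one's own cells.

Our movies already answer that. They follow this line through entire cycles at the densities I'm comparing, and yellow appears just once, on the way into S phase. Nuclei approaching division are red, so they won't enter my yellow count. An extra label or a DNA measurement would have nothing to separate.

I'll score green as G0/G1, yellow as G1/S and red as S/G2, note mitoses separately, and compare the G1/S fractions of the sparse and crowded dishes.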